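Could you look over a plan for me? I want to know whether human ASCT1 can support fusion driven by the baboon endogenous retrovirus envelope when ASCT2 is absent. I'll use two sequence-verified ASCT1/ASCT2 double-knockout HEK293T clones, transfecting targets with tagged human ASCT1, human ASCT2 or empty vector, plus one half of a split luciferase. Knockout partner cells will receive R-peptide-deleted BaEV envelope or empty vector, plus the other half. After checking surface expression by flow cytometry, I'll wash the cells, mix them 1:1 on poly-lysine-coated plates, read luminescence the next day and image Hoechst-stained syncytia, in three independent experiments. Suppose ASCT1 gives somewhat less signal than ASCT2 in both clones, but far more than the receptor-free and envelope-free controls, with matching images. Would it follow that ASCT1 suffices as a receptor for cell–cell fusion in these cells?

What could produce light here without ASCT1 acting as a receptor? Removing the R peptide makes the envelope highly fusogenic, so in ordinary HEK293T cells it would fuse the producers to one another before mixing. Your partner cells are also knockouts, which removes that problem. Any remaining endogenous receptor should show up in the empty-vector targets, and using two verified clones makes a clonal oddity unlikely.

Then I consider the handling. Leftover transfection complexes could deliver both luciferase halves to one cell, and damaged cells could release halves that combine in the medium. Washing reduces both routes, and the envelope-free and receptor-free mixtures would reveal what remains. Poly-lysine can promote membrane contact and stress cells, but it coats every well, so it cannot readily explain a signal requiring both envelope and receptor. Hoechst is only used for the final imaging. Clumped nuclei might be mistaken for syncytia, but clumping alone would not reconstitute a cytoplasmic luciferase.

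ASCT1 is also an amino acid transporter, so restoring it might improve the health of knockout cells and raise reporter expression. That could shift luminescence modestly, but it should also affect the ASCT1 wells lacking envelope, and it would not explain the matching syncytia. A tag could alter trafficking or hinder binding, yet you check surface expression, and hindrance would work against a positive result.

Overexpression does limit the scope. It could let a relatively weak receptor perform well, and an overnight endpoint may compress differences, so the gap between ASCT1 and ASCT2 would not measure their relative efficiency. Nor would the result establish fusion at native ASCT1 levels or entry of particles bearing full-length envelope. Your question depends on none of those claims.

Yes, I am confident that this outcome would show that expressed human ASCT1 suffices as a receptor for cell–cell fusion by this envelope in these cells without ASCT2. The risk of an artefact passing all your controls looks low, so I would go ahead as planned.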